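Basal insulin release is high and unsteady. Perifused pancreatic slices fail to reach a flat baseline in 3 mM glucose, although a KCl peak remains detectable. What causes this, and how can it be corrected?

Most often the slices are still shedding insulin from cutting damage, sometimes worsened by acinar proteases. The KCl peak shows that some beta cells respond, but does not prove that the tissue is healthy. Work through these in order:

1. Extend washout. Rest slices for one to two hours in 3 mM glucose with several buffer changes, then perifuse for 60 to 90 minutes before collecting.
2. Limit digestion. Include soybean trypsin inhibitor at 0.1 mg/mL and 0.1% BSA throughout, and discard ragged slices.
3. Remove physical disturbances. Prewarm and oxygenate the buffer, clear bubbles, and hold 37°C, pH 7.4 and a steady flow near 100 µL/min.
4. Exclude unintended stimulation. Make fresh buffer, measure its glucose and check for a leaking stimulus valve. Slices cultured in higher glucose need longer to settle.

The trace is your quickest guide. A steady decline suggests incomplete washout, a rise suggests ongoing damage, spikes suggest bubbles or uneven flow, and simultaneous shifts across chambers implicate shared buffer or temperature. Reassay a few erratic fractions to exclude ELISA noise.

If it persists, add 250 µM diazoxide. A fall indicates active secretion, while little change favors leakage. In that case, check viability, shorten the time to slicing and make sure the agarose has cooled to 37°C before it touches the tissue.

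If these are freshly cut human slices, also try resting some for about 24 hours in well oxygenated culture, since cutting can temporarily blunt the glucose response even after washout. Whether this also steadies the baseline is uncertain, so compare with the same donor's fresh slices.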